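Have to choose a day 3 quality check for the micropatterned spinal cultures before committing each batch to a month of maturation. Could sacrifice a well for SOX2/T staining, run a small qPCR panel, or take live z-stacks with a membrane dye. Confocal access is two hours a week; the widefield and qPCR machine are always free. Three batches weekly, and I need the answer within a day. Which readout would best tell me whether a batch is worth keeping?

Take the live z-stacks, assuming you want protruding colonies for polarized organoids. Circles that were full at induction tend to form domes yet usually still have a SOX2 center and T edge, so staining can pass a batch with the wrong shape.

You have 40 minutes per batch, so take coarse, low-power stacks of 20 to 30 colonies. Score side views using these provisional cutoffs:

- Keep the batch if about 70% or more have a bell or ring rising from a flat base.
- Restart if most are flat or domed across their whole width. For domes, induce earlier, with circles at least half covered but not full.
- Hold borderline batches for two or three days and see whether they form smooth neuroepithelium.

Domes may still make organoids, so photograph the wells in brightfield and mature your first few batches regardless of score, then adjust the cutoffs against real outcomes.

Use SOX2/T on the widefield to check fate in early or failing batches, alongside a known good sample. For a same-day answer, fix with 4% PFA for 20 minutes, block and permeabilize for an hour with 0.3% Triton, then give two hours in primaries and one in secondaries with DAPI, at room temperature. Score 30 to 50 colonies at fixed exposures. Some double-positive cells are normal, but discard batches with mostly weak SOX2, strong T throughout or no radial organization.

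qPCR averages away the pattern, but is the better check of caudal identity, so add CDX2, NKX1-2 and OTX2 (which should be low) when you change line or CHIR lot.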